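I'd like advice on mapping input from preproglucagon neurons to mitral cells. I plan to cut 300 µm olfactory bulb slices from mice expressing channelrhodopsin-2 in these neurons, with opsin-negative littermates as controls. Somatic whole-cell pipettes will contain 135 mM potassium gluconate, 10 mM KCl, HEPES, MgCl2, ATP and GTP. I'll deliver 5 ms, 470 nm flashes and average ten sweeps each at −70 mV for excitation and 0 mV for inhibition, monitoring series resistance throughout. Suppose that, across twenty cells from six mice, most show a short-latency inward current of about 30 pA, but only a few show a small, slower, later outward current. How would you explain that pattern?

The tempting explanation is common direct excitation with occasional disynaptic inhibition, but that requires both holding potentials to detect their inputs comparably well.

At −70 mV, a mitral cell is near rest and reasonably well clamped. Chloride should reverse at roughly −60 mV, depending on the MgCl2, so a GABA current would also be inward. With only about 10 mV of driving force, however, it is a less likely source of a prompt 30 pA response than glutamate.

At 0 mV, the potassium gluconate becomes a serious problem. Nothing blocks the voltage-gated potassium channels, so these large cells will probably draw nanoamperes of holding current. As a rough illustration, 2 nA through 15 MΩ leaves the soma 30 mV short of the command. The long lateral dendrites, where much of the inhibition arrives, will be more negative still. Inhibitory currents therefore lose driving force, are shunted and filtered, and sit on a noisy baseline. That could easily hide responses of tens of picoamperes. Monitoring series resistance does not correct this, and opsin-negative controls cannot reveal missed events.

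The inward current most likely reflects glutamatergic input, and the late outward current is compatible with recruitment of inhibitory interneurons. Its rarity and small size, however, are probably substantially due to the recording conditions and cannot establish weak or sparse inhibition. The inhibitory measurements should be repeated with a caesium-based internal containing QX-314, with series resistance compensation and junction potential correction. Gabazine and glutamate antagonists would test the disynaptic route, and TTX with 4-AP would test whether the excitation is direct.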